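Watch iron-sulfur clusters form slowly in a mass spectrometer, and you might decide that you have a sluggish enzyme. But the customary spray buffer, ammonium acetate, is itself holding the reaction back, perhaps by competing for iron or for a substrate site.

A physiologist can be similarly misled by a slowly pulsing lymphatic vessel. Sorbitol, put in the bath simply to maintain osmolarity, lowers the contraction rate, possibly because the tissue metabolises it. The mechanisms may differ, but both times an effect of the plentiful medium is credited to the specimen.

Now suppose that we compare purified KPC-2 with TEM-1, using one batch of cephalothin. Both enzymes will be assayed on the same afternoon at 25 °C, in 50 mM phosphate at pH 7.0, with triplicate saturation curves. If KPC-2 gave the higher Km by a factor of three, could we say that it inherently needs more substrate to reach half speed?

Look for what is present in bulk and never changes. Our acetate, our sorbitol, is the phosphate. You may object that both enzymes get the same amount, but equal exposure doesn't guarantee an equal response. As it happens, TEM-1 barely notices phosphate, whereas KPC-2's Km rises enough to create that whole difference, or even reverse the true order.

Phosphate is a competitive inhibitor of KPC-2, and its Ki is only about 7 mM. The standard buffer therefore inflates Km severalfold, along with inhibitor IC50 values, while leaving the curves perfectly hyperbolic. So compare the enzymes in 10 mM HEPES with 150 mM NaCl at pH 7.0. For each one, also vary the buffer from 10 to 100 mM at fixed ionic strength. Where Km rises and kcat stays put, the buffer is competing, and you must work well below its Ki.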